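On a quick reading I'd have said that zinc has nothing to do with the sterility of wheat lacking the storage transporter MTP1, since there's no grain with or without extra zinc. Actually, plain compost already delivers a toxic dose to the flowers. Fertility returns in sand and perlite on a very low zinc feed.

I could misread the rhinoceros stem cells similarly. One line makes germ-cell precursors best when the growth factor BMP4 is left out of the second stage. That doesn't make BMP4 irrelevant, because the first stage includes it and possibly provides all that's needed.

Both times, adding none is different from having none.

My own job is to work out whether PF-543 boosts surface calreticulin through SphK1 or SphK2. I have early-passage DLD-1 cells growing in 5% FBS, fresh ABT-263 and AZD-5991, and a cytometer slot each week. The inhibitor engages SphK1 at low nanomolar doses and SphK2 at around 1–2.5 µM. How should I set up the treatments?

For me, making none is different from having none. Serum is my compost, already stocked with sphingosine-1-phosphate (S1P), the product of both kinases. With SphK1 shut down, the cells probably still get enough. I'd keep raising the dose until something happened, and then blame SphK2. Unlike BMP4, S1P isn't an ingredient that I can just leave out, so I need different serum.

A micromolar requirement in ordinary FBS wouldn't establish a need for SphK2 inhibition, so I'll use delipidated FBS from the first experiment. After 24 hours in complete medium, I'll rinse and switch to 5% delipidated serum, with ordinary serum alongside. Lipid removal may sensitise the cells, so I'll start near 0.25 µM ABT-263 and 0.125 µM AZD-5991 for 20–24 hours. My key PF-543 dose is 100 nM, which can be enough there. Other lipids will be missing too, so I'll also add back albumin-bound S1P, which should cancel the effect if my explanation is right.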